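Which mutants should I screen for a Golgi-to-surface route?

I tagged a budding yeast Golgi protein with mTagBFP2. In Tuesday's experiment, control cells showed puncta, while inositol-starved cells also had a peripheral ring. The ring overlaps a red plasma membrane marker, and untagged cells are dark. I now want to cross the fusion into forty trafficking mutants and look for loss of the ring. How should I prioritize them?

Best answer: Hold the crosses until you have reproduced the ring with GFP. In budding yeast, many mTagBFP2 fusions to internal proteins give spurious plasma membrane signal that appears in one experiment and vanishes in the next. Tuesday's difference could be unrelated to inositol, and any mutant that happened to lack the ring would become a false hit. Your dark cells exclude autofluorescence, and your marker locates the signal, but neither tests whether the tag put it there.

Swap in GFP, preserving the promoter, linker, terminus and copy number. Image both fusions together, starved and unstarved, on at least three separate days. For each day and group, divide cells with rings by cells scored.

If starvation reproducibly brings the GFP fusion to the surface too, run your screen with that strain. If only the blue version forms rings, report a probable tag artifact and shelve the screen.

The evidence for this artifact is qualitative and does not cover starvation, so your route may exist. One new strain is a cheap way to check.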